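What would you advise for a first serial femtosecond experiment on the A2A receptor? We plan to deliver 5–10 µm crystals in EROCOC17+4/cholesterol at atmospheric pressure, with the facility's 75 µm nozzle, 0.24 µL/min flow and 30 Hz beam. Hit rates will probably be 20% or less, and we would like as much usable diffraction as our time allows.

Each usable frame comes from a pulse catching a crystal in the moving lipid, so the stream's behavior matters. In your matrix, cooling to 4 °C makes the stream wider and less prone to breaking. Their respective contributions are uncertain, but the outcome is clear: you get nearly double the indexed frames of a conventional 20 °C run, despite indexing a smaller portion of hits. Plan your hours around a more modest gain, about a third, in reflection measurements. Insulate the injector and run at 4 °C, warming up again if you see sharp lipid rings.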